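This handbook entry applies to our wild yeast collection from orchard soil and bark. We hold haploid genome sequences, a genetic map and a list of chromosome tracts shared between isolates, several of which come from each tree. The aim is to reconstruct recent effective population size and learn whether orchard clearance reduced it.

1. Treat IBDNe dips near generation 20 cautiously. Accurately called segments younger than 1.5 generations can contribute.
2. Avoid raising the length cutoff, which preserves those segments and degrades older estimates.
3. Simulate a matched smooth history and refit without them. This can greatly reduce dips, but labs' results are mixed, so check for yeast.
4. Since real ages are unknown, prune isolates at several sharing thresholds spanning 25% to 50% of map length. Calibrate this unvalidated proxy by simulation, because overpruning can inflate recent size.
5. Require independent evidence before blaming clearance.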